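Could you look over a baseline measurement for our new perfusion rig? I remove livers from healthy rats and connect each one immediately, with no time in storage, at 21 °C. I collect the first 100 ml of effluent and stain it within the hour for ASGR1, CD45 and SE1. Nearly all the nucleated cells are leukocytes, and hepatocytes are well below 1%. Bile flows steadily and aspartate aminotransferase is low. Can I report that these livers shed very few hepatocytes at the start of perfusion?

Yes, report it as measured. A low hepatocyte share in the first effluent can mislead after long cold storage, because severely injured livers release their intact hepatocytes later in perfusion. Yours went straight from the animal to the rig, so that concern does not apply. Mostly leukocytes with hardly any hepatocytes is what a fresh liver should shed.

Keep your current samples. Divide the ASGR1-positive, CD45-negative, SE1-negative count by all whole nucleated cells and multiply by 100. Present each liver's percentage and absolute count alongside its bile and enzyme readings.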